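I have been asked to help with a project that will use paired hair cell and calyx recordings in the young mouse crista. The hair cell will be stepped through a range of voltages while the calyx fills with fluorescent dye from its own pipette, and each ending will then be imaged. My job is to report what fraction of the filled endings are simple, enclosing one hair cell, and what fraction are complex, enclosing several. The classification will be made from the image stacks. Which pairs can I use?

I should use every ending that is filled and imaged well enough to count its cups, however the hair cell recording turns out.

Paired recordings here do have a trap. A hair cell pipette can lose its seal and, when depolarized, still evoke calyx currents that look like nonquantal transmission. If I were reporting transmission, I would want a presynaptic seal above 100 MΩ, capacity transients and, unless they were blocked, voltage-gated currents, regardless of the filling solution. But my measurement comes from images, and the dye enters through the calyx pipette. A false evoked current cannot change how many hair cells an ending encloses. Rejecting pairs for a poor presynaptic seal would just discard usable anatomy.

So the ordinary procedure will do.

1. I will code the stacks so that I cannot see the animal's age or the recording notes while scoring.
2. I will check that each stack spans the whole ending and that the fill is bright and continuous with the parent fibre. Torn, faint or truncated endings will be marked unclassifiable.
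3. I will go through the individual optical sections, since a projection can merge neighbouring cups, and count the hair cells enclosed by that ending.
4. I will score one enclosed cell as simple and two or more as complex, keeping the actual count as well.
5. I will ask a colleague to score the stacks independently, and we will settle disagreements by returning to the sections.
6. I will divide the number in each class by the number of classifiable endings, and state that these are endings selected for patching.

I will request all the stacks, including those from pairs whose hair cell seal gives way, and select them on image quality.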